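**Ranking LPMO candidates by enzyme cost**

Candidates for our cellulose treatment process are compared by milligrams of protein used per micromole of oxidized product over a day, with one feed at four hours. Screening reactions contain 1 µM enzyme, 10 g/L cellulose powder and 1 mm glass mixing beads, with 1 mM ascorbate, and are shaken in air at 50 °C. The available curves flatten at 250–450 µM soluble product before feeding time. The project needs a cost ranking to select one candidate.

Each LPMO cleavage consumes about one ascorbate, so these plateaus account for under half of the supply. Even with side reactions and products bound to the solid, usable reductant may outlast the enzyme.

1. Give each candidate an enzyme-only feed, using 1 µM copper-loaded protein on an aliquot of its stalled reaction. A restart shows that reductant and substrate were still present.

2. Feed a parallel aliquot enzyme plus 1 mM ascorbate. This customary feed can lower output, probably through excess peroxide. Because enzymes suffer unequally, imposing it on all candidates could distort the ranking.

3. Include unfed, ascorbate-only and cellulose-plus-ascorbate aliquots at the initial doses. These reveal whether the old enzyme can still work.

4. Filter about 20 hours later, digest with endoglucanase and assay oxidized dimers and trimers. Convert to micromoles using actual volumes, so dilution cannot bias the comparison.

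5. Divide total protein by total product, using the enzyme-only result unless extra ascorbate improved it. Record the feed beside each rank, as there is too little evidence to predict a candidate's response.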